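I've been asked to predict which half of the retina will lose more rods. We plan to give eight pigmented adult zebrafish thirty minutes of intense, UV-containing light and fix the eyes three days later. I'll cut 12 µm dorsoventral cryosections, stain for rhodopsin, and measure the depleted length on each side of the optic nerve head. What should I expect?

The question is about halves, but my boundary is simply the easiest structure to see. When a landmark sits off centre, everything between it and the real centre is credited to the wrong side. For a narrow central feature, that may be most of it.

The zebrafish nerve head lies within the ventral half, and this exposure is known to damage rods in a band that falls largely between nerve and midpoint. So I'd expect the plan to say "dorsal" about a lesion that is mainly ventral. Correcting for the two sides' lengths wouldn't move the band back.

The halves have to meet at the middle of the retinal arc. I'll trace from margin to margin, divide that length by two, and mark where rhodopsin is reduced by at least 50% against matching positions in unlesioned eyes. Then I'll express the lesion's reach on each side of the midpoint as a percentage of the half-arc, expecting the ventral figure to be larger.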